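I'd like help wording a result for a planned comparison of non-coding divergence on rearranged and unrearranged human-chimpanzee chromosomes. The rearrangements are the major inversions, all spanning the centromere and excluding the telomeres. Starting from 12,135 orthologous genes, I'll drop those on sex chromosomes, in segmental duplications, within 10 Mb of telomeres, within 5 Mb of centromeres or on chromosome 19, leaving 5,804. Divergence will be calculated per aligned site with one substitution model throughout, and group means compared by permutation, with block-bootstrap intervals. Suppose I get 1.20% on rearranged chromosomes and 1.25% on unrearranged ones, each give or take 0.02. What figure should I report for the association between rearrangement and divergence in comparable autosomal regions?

Losing over half your genes raises the question of whether the remainder is biased. For the filtering to manufacture this difference, it would have to select lower-divergence sequence preferentially on rearranged chromosomes. Your rules apply equally to both groups and remove regions with known peculiarities in mutation rate, recombination or alignment. Because the inversions span centromeres and exclude telomeres, keeping those regions would mix position with rearrangement. The unfiltered comparison could well differ, even in sign, but the 5,804 genes suit your question about comparable autosomal regions. The centromeric filter does remove some inverted sequence, so your conclusion applies only to what remains.

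The other issue is precision. If each 0.02 is a 95% interval half-width and the groups are independent, the difference has an uncertainty of roughly 0.03 percentage points. If each is a standard error, the 95% interval is roughly ±0.055 and includes zero. This affects how firmly you word the result, but leaves the estimate unchanged. Take the interval directly from the bootstrapped difference, remembering that rearrangement status is shared across whole chromosomes.

I would report 0.05 percentage points lower divergence on rearranged chromosomes, or about 4% in relative terms. Assuming those are 95% intervals, you could write: "In filtered autosomal regions, non-coding divergence was slightly lower on rearranged than on unrearranged chromosomes (1.20% versus 1.25%; difference −0.05 percentage points, approximate 95% interval −0.08 to −0.02)." Add your permutation P value and describe it as an association.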